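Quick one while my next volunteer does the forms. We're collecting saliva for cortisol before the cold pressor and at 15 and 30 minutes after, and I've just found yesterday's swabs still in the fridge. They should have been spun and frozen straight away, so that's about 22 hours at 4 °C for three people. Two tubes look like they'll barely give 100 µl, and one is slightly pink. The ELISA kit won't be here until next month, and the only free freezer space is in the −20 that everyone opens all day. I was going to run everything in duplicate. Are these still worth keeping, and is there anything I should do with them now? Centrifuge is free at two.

Yes, keep them all. Salivary cortisol is stable for several days at 4 °C, so 22 hours is no reason to exclude anyone.

Leave them in the fridge until two, then spin at about 1,000 to 1,500 g for 10 minutes, or as the swab maker specifies. Respin the two low ones to recover what you can. Transfer the clear saliva to small screw-cap tubes and freeze it today, keeping a spare aliquot where volume allows. Many kits take 25 µl per well, so 100 µl should cover duplicates, but check yours. If you run short, dilute with assay diluent as the kit allows, or run a single well.

The pink is probably a little blood from the gums, which can raise the reading. Flag it now and plan to analyse with and without it, or check it with a transferrin assay if there's enough.

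The shared −20 is fine for a month or two. Put the tubes in a closed box at the back, and if it's a frost-free model, put that inside a polystyrene box with frozen gel packs to buffer the defrost cycles.

Log the delay, volumes and colour. On assay day, thaw, vortex and spin again to pellet the mucins, and put each person's three samples on the same plate.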